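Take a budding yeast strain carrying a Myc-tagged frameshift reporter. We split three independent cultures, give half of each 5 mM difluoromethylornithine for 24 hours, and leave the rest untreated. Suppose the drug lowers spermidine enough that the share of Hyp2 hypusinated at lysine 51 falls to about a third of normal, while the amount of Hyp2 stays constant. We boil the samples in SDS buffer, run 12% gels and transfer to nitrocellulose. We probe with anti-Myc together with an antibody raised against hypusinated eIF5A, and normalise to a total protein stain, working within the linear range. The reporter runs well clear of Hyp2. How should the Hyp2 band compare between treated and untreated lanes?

Because the amount of Hyp2 is constant, any change in its band depends on the antibody distinguishing the modified form. If it bound unmodified Hyp2 equally well, we would see no drop. However, these antibodies rely on hypusine itself, a much longer side chain than lysine, and generally bind the unmodified protein poorly. Even allowing 5% cross-reactivity, we would only move from roughly 33% to 37% of the control signal. The reporter does not overlap the band, and we are measuring within the linear range. We therefore expect the Hyp2 band, near 17–20 kDa, to be about a third as intense in treated lanes as in their untreated partners after normalisation.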